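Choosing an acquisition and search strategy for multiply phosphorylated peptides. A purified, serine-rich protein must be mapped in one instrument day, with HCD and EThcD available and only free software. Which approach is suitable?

I would use data-dependent acquisition with both HCD and EThcD on several digests. HCD identifies peptides efficiently, while EThcD retains phosphate and better distinguishes neighbouring serines.

Digest the protein in silico first, then prepare trypsin, chymotrypsin and Glu-C digests beforehand, using a few micrograms each. Inject about 200 to 500 fmol on 60 minute gradients, starting near 2% acetonitrile. One HCD and one EThcD run per digest leaves time for targeted repeats. Skip enrichment initially, adding Fe-IMAC only if occupancy is low.

Record MS2 in the Orbitrap at 30,000 resolution. Use NCE 28 to 30 for HCD. For EThcD, use calibrated charge-dependent reaction times, about 25% supplemental activation and 150 to 250 ms maximum injection, prioritising charges of 3 and above. If sample is scarce, use one run per digest with EThcD triggered by phosphoric acid loss.

Search in FragPipe (free for academic use) or MetaMorpheus against your protein, the host proteome and contaminants. Allow three missed cleavages and four or five phosphates, with b, y, c and z ions for EThcD. Require localisation probabilities of at least 0.75, inspect site-determining ions, and report unresolved sites as regions.

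Heavily phosphorylated peptides stick to metal and can escape trap columns, so inject directly and consider citrate in the sample. A phosphatase-treated aliquot will reveal regions that you were missing.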